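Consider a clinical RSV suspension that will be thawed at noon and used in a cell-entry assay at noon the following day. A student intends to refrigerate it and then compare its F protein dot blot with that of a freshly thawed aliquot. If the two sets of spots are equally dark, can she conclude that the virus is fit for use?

The usual check uses an antibody against total F, which cannot see a change of conformation. A cold-sensitive isolate gives unchanged spots after a day at 4 °C, despite losing over half of its prefusion signal and essentially all infectivity.

Let P be prefusion F and Q be refolded F. Palivizumab gives a signal T proportional to P + Q. Converting P into Q leaves T constant. AM22 gives a signal A that follows P alone. Therefore R = A/(A + T) falls as conversion proceeds. Since the antibodies differ in response, report R(stored)/R(untreated) as a semiquantitative index. Noninfectious virus can retain substantial A, so fitness for an entry assay also requires a titer.

Clinical isolates vary in sensitivity. The student should blot and titrate aliquots held for a day at 4 °C and 20 °C against untreated virus. A sensitive isolate should show infectivity largely preserved at 20 °C and reduced at 4 °C, in which case she should hold it at 20 °C. Until she has that comparison, she should thaw just before the assay.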